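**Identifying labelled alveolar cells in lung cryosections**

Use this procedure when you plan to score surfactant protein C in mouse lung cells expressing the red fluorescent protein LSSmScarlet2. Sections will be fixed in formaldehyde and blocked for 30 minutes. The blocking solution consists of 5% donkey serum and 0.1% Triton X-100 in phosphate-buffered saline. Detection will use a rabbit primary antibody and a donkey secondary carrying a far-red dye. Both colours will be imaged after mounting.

Hydrogen peroxide, used to block tissue peroxidases, abolishes the fluorescence of purified LSSmScarlet2 in solution at 0.3% for 15 minutes. This procedure uses a serum block and a dye-linked antibody, so the reporter meets no added peroxide. Follow the ordinary order.

1. Apply the serum block to reduce nonspecific binding.
2. Incubate with the primary antibody to mark surfactant protein C, then wash away the excess.
3. Add the secondary in the dark to protect its dye, then wash.
4. Mount, image both channels, and score the red cells for the marker.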